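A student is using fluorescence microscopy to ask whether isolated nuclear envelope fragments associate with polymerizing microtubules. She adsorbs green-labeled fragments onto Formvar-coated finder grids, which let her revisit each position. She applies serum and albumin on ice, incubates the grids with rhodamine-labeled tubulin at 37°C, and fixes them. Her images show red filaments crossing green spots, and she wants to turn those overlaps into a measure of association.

Question 1. Why might the overlaps overstate association?

Formvar that has been blocked only in the cold can hold microtubules at 37°C even without a sample. These filaments cross fragments by chance, whichever microscope records them. Warming may expose unblocked sites, so she should block again at the assay temperature. Warm buffer alone would not cover such sites.

Question 2. How should she prepare new grids?

She should adsorb the fragments on ice for 10–15 minutes. Still on ice, she blocks for 10 minutes with 10% normal goat serum and 1:100 protease inhibitor cocktail in 20 mM Tris-buffered saline, pH 7.5, then for 3 minutes with 5% bovine serum albumin in that saline. She rinses in cold 80 mM PIPES, pH 6.9, 2 mM MgCl₂, 0.5 mM EGTA.

The essential addition comes next: she blocks for 15 minutes at 37°C in 10% goat serum, again with inhibitors to limit proteolysis.

Following a quick rinse, she floats each grid on cold labeled tubulin, for example at 2 mg/mL with microtubule-associated proteins, 1 mM GTP, and 5% glycerol. After about 5 minutes in a humid 37°C chamber, she fixes with 1% glutaraldehyde for 5 minutes at room temperature, rinses, and images, checking for fixative autofluorescence.

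Question 3. What makes the new overlaps interpretable?

The evidence for warm blocking is mainly qualitative and comes from one electron microscopy assay, so she must verify it. She counts filaments in random fields on sample-free grids with no block, cold blocking, and both blocks. The first demonstrates assembly. The last should be nearly clear, or she extends the warm block and retests.

She also images tubulin alone for misleading particles and fragments with only GTP for damage. More overlap with fragments than with size-matched, identically blocked latex beads then supports association, without establishing direct contact, capture, or nucleation.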